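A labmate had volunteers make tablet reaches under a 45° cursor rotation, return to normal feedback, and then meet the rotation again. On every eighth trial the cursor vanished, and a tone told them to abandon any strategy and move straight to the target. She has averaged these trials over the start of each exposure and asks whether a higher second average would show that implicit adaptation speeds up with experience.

It would not. People sometimes keep aiming despite the tone, and they aim far more early in relearning, so these probes can rise while implicit adaptation stays level or falls. She should rerun with an aim report before every reach in both exposures, computing implicit adaptation as hand angle minus reported aim. Each exposure should end with about ten no-feedback cycles aimed at the target. Because washout feedback itself suppresses later adaptation, any smaller relearning must be judged against first-time learners given equal practice with an accurate cursor.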